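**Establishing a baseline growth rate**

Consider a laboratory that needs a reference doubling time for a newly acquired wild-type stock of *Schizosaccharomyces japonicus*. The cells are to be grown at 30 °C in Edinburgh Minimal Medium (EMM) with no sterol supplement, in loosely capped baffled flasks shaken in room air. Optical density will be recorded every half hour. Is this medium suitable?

EMM needs special attention when this species is grown without oxygen. Although the yeast can then live without added sterols, laboratories get conflicting results in EMM. Anaerobic work therefore begins with a pilot, including an oxygen-free preculture, and a change of medium if only anaerobic EMM fails.

These flasks are shaken in air, so that difficulty does not apply. Use EMM as planned. Dilute an overnight culture into replicate flasks, plot the natural logarithm of optical density against time, and divide ln 2 by the exponential-phase slope to obtain the doubling time.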